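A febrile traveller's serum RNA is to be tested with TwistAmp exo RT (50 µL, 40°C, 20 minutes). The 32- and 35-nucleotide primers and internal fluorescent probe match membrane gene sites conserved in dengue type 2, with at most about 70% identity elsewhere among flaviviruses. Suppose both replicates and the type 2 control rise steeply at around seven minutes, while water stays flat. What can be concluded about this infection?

Let's start with what makes the signal. We need both primers to amplify a product, and then the probe must pair within it so that exonuclease III can separate fluorophore from quencher.

Could another serotype or flavivirus manage that at 40°C? Recombinase amplification does tolerate several mismatches. But at 70% identity we have roughly ten in each primer, plus a similarly mismatched probe, and all three would have to work together. If anything got through, we would expect a weak, late signal. A steep rise at seven minutes, alongside the matched control, makes cross-reaction very unlikely.

Could we be seeing carryover? Flat water argues against contaminated reagents, and two matching early curves argue against a stray aerosol. Water cannot exclude contamination during extraction, but nothing here points to it.

We can conclude that the serum contains dengue type 2 RNA, which in a febrile traveller indicates acute type 2 infection. We cannot infer a precise viral load, the likely severity, or whether this is a first or subsequent dengue infection, and we have not tested for coinfections such as malaria.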